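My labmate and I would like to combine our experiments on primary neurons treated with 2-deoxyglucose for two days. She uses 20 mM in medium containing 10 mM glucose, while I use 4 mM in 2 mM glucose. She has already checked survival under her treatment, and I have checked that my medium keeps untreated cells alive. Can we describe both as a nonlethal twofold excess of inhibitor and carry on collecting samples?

Neither check shows that your treatment is nonlethal, so keep the samples separate for now. With a twofold excess of inhibitor, neurons tend to die more as glucose drops. Her 10/20 mM can be harmless to survival while your 2/4 mM is damaging, and your untreated cells cannot reveal this because nothing competes for their glucose.

One untested explanation involves transport. The ratio sets flux only near saturation, and glucose transporters are half-saturated at millimolar concentrations, so dilution may leave too little glucose entering the cells.

Since no firm threshold is known, settle this on sister cultures. Set up 10/20, 5/10 and 2/4 mM at equal cell density and medium volume. Give each a partner containing the same glucose, with mannitol in place of the inhibitor. After two days, calculate the share of Hoechst-stained nuclei that also take up propidium iodide, and repeat across separate dissections.

Then both adopt one mixture that adds no death, most likely hers. Check that survival holds past two days and that NADH/NAD+ falls about two hours into that treatment.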